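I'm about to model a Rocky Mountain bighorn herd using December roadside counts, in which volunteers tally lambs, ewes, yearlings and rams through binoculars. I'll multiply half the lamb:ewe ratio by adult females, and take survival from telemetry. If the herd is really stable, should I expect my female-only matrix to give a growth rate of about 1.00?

That depends on whether the group you divide by is the group you multiply by. When nonproducers are mistaken for producers, output per head falls, and a model that credits only real producers never makes up the difference.

Despite their yearling tally, your volunteers probably log some young males and females as ewes. I'd therefore suspect a result below 1.00, perhaps by a few percentage points if most yearlings are mistaken. I can't tell the size for your herd, and it may change each winter, but stability could read as decline.

Divide lambs by ewes plus all yearlings of either or unknown sex, and call that R. Then use 0.5 × R × (A + 2Y) for female lambs, taking adult females A and yearling females Y from the same December as the lambs. Counting the nonbreeding yearlings twice puts back the males in your denominator, provided that both sexes are equally common along the road.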